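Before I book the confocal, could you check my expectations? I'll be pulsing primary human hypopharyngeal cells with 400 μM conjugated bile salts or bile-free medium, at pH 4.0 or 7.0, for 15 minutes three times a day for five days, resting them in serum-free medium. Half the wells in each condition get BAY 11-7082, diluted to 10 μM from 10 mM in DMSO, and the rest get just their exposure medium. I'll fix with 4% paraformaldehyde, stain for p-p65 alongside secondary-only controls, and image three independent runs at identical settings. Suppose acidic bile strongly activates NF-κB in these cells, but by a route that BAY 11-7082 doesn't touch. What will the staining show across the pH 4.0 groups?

Let's start with what this stain relies on. Nuclear p65 imaging is typically worked out in robust, adherent cell lines at neutral pH, and it needs attached cells with intact, distinguishable nuclei. Primary hypopharyngeal cells also grow as an adherent layer, and we fix them in buffered paraformaldehyde, so the antibody never meets the acid.

They are more delicate, though, so could repeated acid, bile and 10 μM BAY leave us nothing healthy to score? We would need extensive death or detachment to obscure strong activation. Each pulse lasts only 15 minutes, with hours of recovery, and squamous epithelial cells can generally tolerate brief spells at pH 4.0. BAY can be toxic with prolonged exposure, but delivered with these pulses it is more likely to thin the cultures than destroy them. We can still measure nuclear intensity per intact cell.

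We also have DMSO in the BAY wells only. Going from 10 mM to 10 μM is a thousandfold dilution, giving 0.1%. To mislead us, that solvent would have to suppress a strong NF-κB response enough to mimic inhibition. Such effects generally need roughly ten times as much or more. Matching the vehicle would be tidy, but its absence is unlikely to change this picture.

Under your supposition, then, we should see strong nuclear p-p65 in the pH 4.0 bile wells, and about equally strong staining in the pH 4.0 bile wells with BAY. Both bile-free pH 4.0 groups should be clearly weaker, showing baseline staining or a modest response to acid alone. BAY may trim that weaker signal if it comes through the usual inhibitor-sensitive route, but the increase due to bile will persist. The secondary-only controls should be essentially dark.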